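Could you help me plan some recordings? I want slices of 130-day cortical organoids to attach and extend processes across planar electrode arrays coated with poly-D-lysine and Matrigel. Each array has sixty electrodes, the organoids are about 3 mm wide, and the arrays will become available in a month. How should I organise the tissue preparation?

Start with how the tissue will spend that month. A holding period is easy to treat as empty time, but cells change during it and stay changed afterwards. Production yeast left longer in slow continuous culture, for example, can survive less well when later brought almost to a standstill, for unknown reasons.

Your equivalent would be slicing now and storing the sections afloat. On coated glass, even a few days of that can prevent attachment. An array is a similar flat, solid surface, so I suspect the same risk, and poor contact could make active tissue look silent.

Keep the organoids whole until the arrays are coated and ready. Cut at 200–250 µm, allow 1–3 hours of recovery, and mount the slices that day. Put up with some necrosis, since the core tends to fall away and leave a viable ring, and position that ring over the electrodes. If you ever need to cut ahead, first compare fresh and delayed slices from one batch to see which stay put at the first medium change.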